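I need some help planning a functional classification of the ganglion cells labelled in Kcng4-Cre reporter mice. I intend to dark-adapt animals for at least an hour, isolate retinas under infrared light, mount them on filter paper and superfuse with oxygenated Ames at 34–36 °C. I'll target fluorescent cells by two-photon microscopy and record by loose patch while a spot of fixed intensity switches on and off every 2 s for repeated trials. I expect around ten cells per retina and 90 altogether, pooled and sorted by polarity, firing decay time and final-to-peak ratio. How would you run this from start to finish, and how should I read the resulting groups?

Run it as planned, and expect four alpha groups: On-sustained, On-transient, Off-sustained and Off-transient. Keep laser exposure brief, allow recovery, centre the spot, and hold its size and background constant. Average trials into firing-rate histograms, split by polarity, then cluster on decay time and final-to-peak ratio. Fast decay with a low ratio means transient, while slow decay with a high ratio means sustained.

Could preparation differences split one On type into two? That would require kinetics to sort by retina, which is unlikely with standardised adaptation, temperature and stimulation. With ten cells per retina, you can also see directly whether both responses occur together. Read distinct clusters recurring across retinas as functional types.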